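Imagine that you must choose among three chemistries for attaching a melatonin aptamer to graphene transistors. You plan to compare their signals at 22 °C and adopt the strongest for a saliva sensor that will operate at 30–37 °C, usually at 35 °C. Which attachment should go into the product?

1. Why might the usual bench ranking mislead?

It samples one temperature. Warming can silence or reverse cortisol aptamers on hydrogel transistors, perhaps through altered folding.

2. How would you learn whether melatonin on graphene is affected?

Test each chemistry in saliva at 22, 30, 35 and 37 °C with triplicate blanks, mid-range and near-saturating doses. Subtract a nonbinding strand's response, then compare sign and size.

3. What if either changes?

Try holding each device at a responsive operating temperature and calibrating there. Choose the chemistry that performs best under those conditions.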